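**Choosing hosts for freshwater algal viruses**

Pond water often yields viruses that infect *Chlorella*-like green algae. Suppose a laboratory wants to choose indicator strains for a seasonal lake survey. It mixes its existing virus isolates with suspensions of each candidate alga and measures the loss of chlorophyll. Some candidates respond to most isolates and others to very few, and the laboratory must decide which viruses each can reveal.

An alga that stays green in suspension may nevertheless clear when exposed in soft agarose. The converse also occurs, though less often. This behaviour is known in marine *Ostreococcus*, and its extent in other algae must be checked directly.

Therefore, challenge every candidate in both forms, holding starter culture, lysate, lighting and temperature constant. Spot lysate onto cells embedded in 0.15% agarose and inspect after a week, while following parallel suspensions against controls for about fifteen days. Tabulate the two outcomes separately. For algae that cannot form lawns, test several liquid doses and confine conclusions to liquid culture.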